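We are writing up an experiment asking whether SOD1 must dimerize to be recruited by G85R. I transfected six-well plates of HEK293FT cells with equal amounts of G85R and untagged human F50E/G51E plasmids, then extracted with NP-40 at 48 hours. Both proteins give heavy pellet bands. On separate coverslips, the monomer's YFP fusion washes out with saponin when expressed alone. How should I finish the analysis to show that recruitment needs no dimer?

Those bands cannot yet support the claim. Expect this monomer to pellet about as strongly as A4V at 48 hours even without G85R. Saponin release of a fusion measures a different property in a different construct, so it does not vouch for your untagged protein.

First, repeat the transfection with empty vector replacing G85R, keeping monomer expression and NP-40 extraction the same. Run wild-type and A4V standards alongside, and divide pellet signal by supernatant signal for each. Your original readout is usable only if the monomer alone comes out near wild type.

If it comes out high, compare ratios with and without G85R at both 24 and 48 hours. Avoid subtracting the baseline as a constant, because co-expression can initially make both proteins less insoluble. A difference shows influence without proving shared aggregates.

For association, co-express fluorescent fusions, treat with 0.1% saponin for 30 minutes, fix, and look for monomer held in mutant inclusions. Include each fusion alone and both tag arrangements. If swapping tags changes the answer, report recruitment as unresolved.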